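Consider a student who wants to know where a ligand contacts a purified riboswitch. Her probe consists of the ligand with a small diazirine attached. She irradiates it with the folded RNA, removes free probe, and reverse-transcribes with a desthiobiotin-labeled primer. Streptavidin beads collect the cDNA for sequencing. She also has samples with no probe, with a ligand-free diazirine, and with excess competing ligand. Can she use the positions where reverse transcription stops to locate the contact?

Yes, she should go ahead and map the stops in the ordinary way. At each position, divide the reads that terminate there by all the reads that reach it. Compare that fraction with the no-probe and ligand-free samples, and look for reproducible increases that shrink with competitor. Those mark candidate crosslinks, usually within about a nucleotide of the stop.

You may hesitate on hearing diazirine and desthiobiotin in the same experiment. Trouble arises when the tag is part of the photoreactive molecule. Weak RNA contacts made by the tag or its linker can then be fixed by light, producing enough background to obscure a true target. That is when you would switch to an alkyne and attach the tag later.

But where is her desthiobiotin? It is on the primer, which enters the tube after the photochemistry is over. It merely collects cDNA and had no influence on where the probe reacted. Adding a click step would cost her material and remove no bias, so her design stands as it is.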